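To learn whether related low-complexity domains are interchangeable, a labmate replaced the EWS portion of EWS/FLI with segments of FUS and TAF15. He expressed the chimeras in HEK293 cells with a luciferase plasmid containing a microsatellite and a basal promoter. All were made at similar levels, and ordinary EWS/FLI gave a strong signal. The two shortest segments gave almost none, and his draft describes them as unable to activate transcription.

That description is premature. A weakened EWS domain can fail on an isolated repeat, equal wild type on the native promoter, and partly activate endogenous genes. Evidence is limited and may not extend to chimeras, so he should check. He should test every chimera on both the isolated NR0B1 repeat and about 1.6 kb of native promoter containing that repeat and the start site. Scoring each reporter separately against EWS/FLI and a domain deletion, he can call only double failures inactive in these assays. Claims about endogenous activity require depletion and rescue.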